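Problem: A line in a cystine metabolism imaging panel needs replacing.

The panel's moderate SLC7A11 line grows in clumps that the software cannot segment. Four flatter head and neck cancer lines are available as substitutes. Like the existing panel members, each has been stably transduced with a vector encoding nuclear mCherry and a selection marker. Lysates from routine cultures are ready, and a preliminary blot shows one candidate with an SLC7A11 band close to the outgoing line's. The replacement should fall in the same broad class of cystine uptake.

The usual approach is to match band intensities, and its flaw is that a whole-cell blot counts SLC7A11 whether or not it reaches the membrane. This matters when SLC7A11 is supplied from a construct. The added protein tends to give less uptake for its band, probably because it competes with other transporters for SLC3A2, so such lines need matching by measured transport.

Here the vector supplies only a nuclear label and a selection marker. Every SLC7A11 band comes from the cell's own gene, and endogenous abundance broadly tracks uptake across cancer lines. Go ahead with the blot.

1. Use lysates from unstressed cultures grown in comparable medium to similar density. Peroxide exposure and intracellular glutamate depletion both shift uptake, so stressed cultures make poor guides.
2. Load equal amounts of total protein from the four candidates and the outgoing line on one gel. Include the panel's low and high members to mark the ends of the range.
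3. Probe with a validated SLC7A11 antibody, and capture an exposure in which no band is saturated.
4. Subtract local background from each band and divide by that lane's total protein stain or loading control.
5. Divide each candidate's normalised signal by the outgoing line's. Choose the candidate nearest to one, provided it lies clearly between the low and high members. There is no reason to favour a stronger band.
6. Repeat with independently grown cultures to confirm that the order is stable.
7. Check that the software segments the chosen cells, then bank them and enter them in the panel as the moderate expresser.

Report the result as a broad class, since the blot does not give an exact transport rate. That level of precision meets the panel's requirement, and the substitution can proceed without a radiolabel calibration.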